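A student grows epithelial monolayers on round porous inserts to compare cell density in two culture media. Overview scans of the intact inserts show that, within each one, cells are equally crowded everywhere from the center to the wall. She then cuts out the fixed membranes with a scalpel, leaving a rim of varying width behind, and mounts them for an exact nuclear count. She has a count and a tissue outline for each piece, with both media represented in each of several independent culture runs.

**Most people would first divide each count by the area of its own piece. When would that mislead?**

It misleads when density changes with position and the specimens retain different regions. Retinal flat mounts are a familiar example, because dissection takes away variable amounts of a cell-poor margin. If an intact specimen has mean density D and loses a fraction f of its area with density d, the remainder has density (D − f × d) / (1 − f). Whenever d is below D, trimming pushes the result upward. Such specimens must be aligned on a landmark and compared within the area that all of them retain.

**Does the scalpel create that problem for these membranes?**

It does not. The scans taken before cutting showed even crowding right up to the wall, so the abandoned rim had the same density as the mounted piece. Setting d equal to D reduces the expression to D, whatever the value of f. A generous cut and a tight cut estimate the same quantity, even if the pieces from one medium happen to be smaller. Restricting them to a shared outline would discard cells without removing any bias.

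**How should she complete the comparison?**

She should use the ordinary calculation. First, she converts each outline to square millimeters using the image calibration. Second, she divides the nuclei inside that outline by its area. Third, she averages replicate inserts to obtain one density per medium in each culture run. Fourth, she takes the difference between media within each run and reports the mean difference with its confidence interval, using a paired test if she needs one. She should not compare raw counts, which still depend on how much membrane she cut out. The densities answer her question directly.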